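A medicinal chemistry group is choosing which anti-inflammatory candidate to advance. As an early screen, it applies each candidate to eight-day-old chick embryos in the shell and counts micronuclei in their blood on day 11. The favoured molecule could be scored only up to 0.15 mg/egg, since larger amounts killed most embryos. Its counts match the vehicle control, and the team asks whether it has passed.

Such counts arise only in survivors, so lethality sets the highest exposure anyone can observe. If that ceiling lies below the dose that induces micronuclei, a genotoxin looks clean, a real risk under 1 mg/egg. The ceiling must therefore be lifted. One application on day 9 can raise it roughly two- to tenfold, whereas serial applications have no demonstrated detection advantage. Because the evidence is sparse, measure the new ceiling yourself, probing above 1.5 mg/egg if soluble. Retest at least three doses up to it, with controls and day-11 sampling, before passing the molecule.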